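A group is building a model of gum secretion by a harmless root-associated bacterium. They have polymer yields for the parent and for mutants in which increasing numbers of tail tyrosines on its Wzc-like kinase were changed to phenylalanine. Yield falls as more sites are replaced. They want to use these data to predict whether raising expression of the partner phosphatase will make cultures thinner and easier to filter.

The prediction depends on the sign of phosphorylation's effect, so begin with what sets the measured yield.

Let p be the fraction of tails phosphorylated. Let h be 1 when the tyrosine hydroxyls are present and 0 when they are replaced. If an unmodified hydroxyl binds the neighboring subunit, a simple model gives the fraction of available contacts as C = h(1 − p).

Yield might increase with p, so that phosphorylation stimulates secretion. It might instead increase with C, so that phosphorylation inhibits it. Full phenylalanine substitution sets both p and C to zero, and both models therefore predict low yield. In the second, the mutant is equivalent to p = 1. The existing data fit opposite forecasts.

To separate them, hold h at 1 and move p.

1. Change the catalytic Walker A lysine, found by alignment, to alanine. This brings p near zero while retaining a protein that export may require.
2. Delete the phosphatase, which raises p and lowers C.
3. Combine the mutations. With no phosphate to remove, yield should equal that of the first strain if the phosphatase acts through this kinase.
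4. Blot for kinase abundance and phosphotyrosine. Verify inactivation by comparing the third strain with the second, since the parent's signal may be undetectable.
5. Measure polymer per biomass and divide by the parent's value, giving K for the inactive kinase and D for the deletion.

If K > 1 and D < 1, phosphorylation inhibits secretion, and extra phosphatase should, if anything, thicken cultures. If K < 1 and D > 1, it should tend to thin them. If both are below 1, cycling, protein loss and defective nucleotide binding remain candidates.

Fit the tail mutants as unphosphorylated only if they match the inactive kinase. The contact explanation rests on limited, indirect evidence, and these strains also affect any other kinase targets, so check the forecast with an inducible phosphatase.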